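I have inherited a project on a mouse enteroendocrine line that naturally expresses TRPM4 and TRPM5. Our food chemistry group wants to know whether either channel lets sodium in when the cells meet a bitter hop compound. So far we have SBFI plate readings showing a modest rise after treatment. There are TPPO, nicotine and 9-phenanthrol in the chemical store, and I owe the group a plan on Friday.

Those bottles are tempting, but each can change the reading without any agonist. In HGT-1 cells, 500 μM TPPO lifts the SBFI signal about as far as 3 mM caffeine, and together they give about double, although silencing TRPM5 removes most of the caffeine response. Nicotine depresses resting sodium, and 9-phenanthrol overlaps the dye's spectrum and resists washing out. The TPPO evidence covers only one line at one high dose, so my cells may differ. Still, I could wrongly dismiss a channel, so I will base the answer on knockdown.

First, I will silence each channel separately, include mock and non-targeting groups, and check transcripts by qPCR. A reduction of around half can be enough.

Second, every group gets both vehicle wells and hop compound wells. I will excite at 340 and 380 nm, collect at 500 nm every five minutes, and compare at 30 minutes. The rise may be only a few percent, so I need six wells per condition and at least four independent experiments.

Third, I will compute each group's response as R(agonist)/R(vehicle) − 1, where R is the fluorescence ratio. Inhibition is 1 − response(knockdown)/response(control), and a consistent loss implicates the channel.

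Fourth, any blocker gets titrated alone to find a dose that leaves the baseline still. I will then run vehicle, agonist, blocker and both, comparing both minus blocker with agonist minus vehicle. Without such a dose I will drop the drug, because subtraction may not uncover inhibition. A drug effect that survives knockdown would suggest another target.

Fifth, the rise should vanish in sodium-free buffer and be absent with a stimulus using another pathway, perhaps histamine. I will seek confirmation by elemental mass spectrometry, since fluorescence percentages can greatly understate sodium changes.

Finally, hormone release would need its own assay, because secretion may fall much less than sodium entry.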